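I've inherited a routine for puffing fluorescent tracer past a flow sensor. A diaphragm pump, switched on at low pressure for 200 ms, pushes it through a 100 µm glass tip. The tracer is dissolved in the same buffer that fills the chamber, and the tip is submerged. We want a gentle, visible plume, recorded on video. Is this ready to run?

A weak push from a standing start makes me think of erratic threshold crossing. When water is pulsed into oil, the meniscus probably blocks flow until the pump catches up, which would explain why maximum pressure for 10 ms or less gives drops half the size of the smallest low-pressure ones.

That requires an interface at the tip. Mine has buffer on both sides, so there is no meniscus there and no capillary threshold to cross. Flow will simply grow as the pressure rises, which suits a gentle plume. I'll keep the low pressure and the 200 ms pulse, and run it as written.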